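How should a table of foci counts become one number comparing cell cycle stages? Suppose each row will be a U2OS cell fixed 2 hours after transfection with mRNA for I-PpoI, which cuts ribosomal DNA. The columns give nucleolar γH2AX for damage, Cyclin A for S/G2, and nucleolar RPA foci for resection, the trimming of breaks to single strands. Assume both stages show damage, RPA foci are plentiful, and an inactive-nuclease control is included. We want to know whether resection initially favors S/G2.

Most people would subtract one group's mean from the other's, and that works here. Each count is background plus cutting-induced foci at fixation. Each stage's signal is therefore its mean in damaged cells minus its control mean, and the gap is signal(Cyclin A-positive) minus signal(Cyclin A-negative).

That gap can understate the initial preference once G1 cells begin resecting, which happens by about 4 hours in U2OS given I-PpoI mRNA. These cells are fixed at 2 hours, while resection is still largely limited to S/G2. Calculate the gap from this single fixation and report it.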